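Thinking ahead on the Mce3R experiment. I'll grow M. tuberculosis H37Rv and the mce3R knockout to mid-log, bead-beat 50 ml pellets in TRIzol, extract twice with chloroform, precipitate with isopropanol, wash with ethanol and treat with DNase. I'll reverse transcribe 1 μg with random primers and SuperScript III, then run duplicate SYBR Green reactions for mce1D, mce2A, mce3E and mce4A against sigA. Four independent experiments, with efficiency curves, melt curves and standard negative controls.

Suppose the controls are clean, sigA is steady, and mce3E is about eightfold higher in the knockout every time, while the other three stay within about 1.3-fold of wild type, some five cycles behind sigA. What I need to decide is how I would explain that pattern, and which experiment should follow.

Let's start with the sizes. Eightfold is about three cycles, while 1.3-fold is less than half a cycle. With sigA steady and three other targets level, we can't blame RNA input or normalization for the mce3E rise.

Could the other three look flat because we're measuring a floor of leftover genomic DNA? Five cycles behind sigA puts them at roughly 3% of its signal, assuming similar efficiencies, which is comfortably measurable. DNA would have to supply most of that signal, and clean no-RT controls exclude this.

We should also consider the knockout construct. Since mce3R lies just upstream of the mce3 operon and faces away from it, a marker promoter or a deletion reaching the intergenic region could raise transcription directly. That depends on how the allele was built, but Mce3R is a TetR-family regulator, and loss of repression is the much simpler explanation. Restoring the gene elsewhere will distinguish the two.

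So we'd explain the pattern as Mce3R repressing the mce3 operon, with no appreciable effect on mce1, mce2 or mce4 during mid-log growth, taking one gene as the readout for each. Next we'd complement the knockout with a single integrated copy of mce3R under its own promoter, alongside an empty-vector control, and repeat the qPCR with an early operon gene such as yrbE3A added. We expect both mce3 transcripts to fall back towards wild type while the others stay level. A gel shift with purified Mce3R and the intergenic DNA would then test whether the repression is direct.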